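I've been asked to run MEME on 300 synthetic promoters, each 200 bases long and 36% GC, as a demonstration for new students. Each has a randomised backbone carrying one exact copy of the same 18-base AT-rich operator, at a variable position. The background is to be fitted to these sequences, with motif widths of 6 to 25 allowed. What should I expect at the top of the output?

An AT-rich target judged against an AT-rich model gives me pause, because a baseline resembling the signal lowers its score. That is what loses homeodomain sites in natural promoters, unless a genome-wide promoter background is also tried. But it takes a marginal signal: those sites are short, frequent by chance and only slightly enriched.

This one is 18 bases long, invariant and present everywhere. Even if every base were A or T, at probability 0.32 each, a chance match would occur about once in a billion positions. I have roughly 120,000 positions, counting both strands, and 300 copies. The matched model can't come close to explaining that.

I expect the operator to rank first by a wide margin. I'll fit the background as requested, run the search once, and show the students the top motif.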